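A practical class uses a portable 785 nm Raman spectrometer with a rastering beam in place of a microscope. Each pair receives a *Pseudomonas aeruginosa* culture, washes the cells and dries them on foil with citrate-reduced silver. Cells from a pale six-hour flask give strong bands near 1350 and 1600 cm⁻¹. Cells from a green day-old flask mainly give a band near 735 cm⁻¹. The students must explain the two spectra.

**How do these signals arise?** Drying apparently releases the cells' contents onto the silver, whichever spectrometer is used. Washing only clears the medium.

**Why might the paler culture show more pigment?** The spectrum reflects what cells held at harvest. Pyocyanin can dominate in late exponential phase and give way to nucleobases while the broth turns green.

**How would you check, given that the evidence is limited?** Compare density-matched harvests at 3, 6 and 24 hours with pyocyanin and nucleobase standards. Bands absent from the final wash and undried cell–colloid supernatant support release.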